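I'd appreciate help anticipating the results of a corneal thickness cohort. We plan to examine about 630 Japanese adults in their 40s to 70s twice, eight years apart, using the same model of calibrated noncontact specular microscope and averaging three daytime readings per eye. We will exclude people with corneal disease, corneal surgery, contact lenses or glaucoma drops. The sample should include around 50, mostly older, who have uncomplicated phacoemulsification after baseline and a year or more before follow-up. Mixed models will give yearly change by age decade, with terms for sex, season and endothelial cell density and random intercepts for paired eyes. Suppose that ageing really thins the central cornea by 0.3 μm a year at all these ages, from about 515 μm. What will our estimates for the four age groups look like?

Let's start in the tissue, where eight years removes 2.4 μm, taking 515 to about 512.6. The microscope measures between front and back reflections, so we record water as well as tissue. Overnight swelling has largely cleared by daytime, and season is in our model.

Surgery adds water, mainly in older eyes. Could that hide their thinning? After uncomplicated phacoemulsification, the endothelium pumps the excess out over weeks to months. The lost endothelial cells don't return, but those remaining normally have ample reserve. If a quarter of our oldest group has surgery, each operated person would need about 10 μm of lasting swelling to cancel the trend. A residual of roughly 0 to 2 μm is more plausible, shifting that slope by at most about 0.06 μm a year. Rerunning without those participants will check this.

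Next, thickness becomes a reading. An instrument offset of 1 μm between visits would move every slope by 0.125 μm a year. Using the same calibrated model limits this, and we have no reason to expect a particular direction.

Finally, we subtract within eyes, so stable differences between people drop out. With roughly 150 people per decade and an assumed 8 to 10 μm spread in individual changes, each slope has a standard error near 0.1 μm a year.

We should see all four estimates scattered around −0.3 μm a year, mostly between −0.1 and −0.5, with no systematic age gradient. A smaller group, probably the oldest, may miss significance despite thinning equally.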